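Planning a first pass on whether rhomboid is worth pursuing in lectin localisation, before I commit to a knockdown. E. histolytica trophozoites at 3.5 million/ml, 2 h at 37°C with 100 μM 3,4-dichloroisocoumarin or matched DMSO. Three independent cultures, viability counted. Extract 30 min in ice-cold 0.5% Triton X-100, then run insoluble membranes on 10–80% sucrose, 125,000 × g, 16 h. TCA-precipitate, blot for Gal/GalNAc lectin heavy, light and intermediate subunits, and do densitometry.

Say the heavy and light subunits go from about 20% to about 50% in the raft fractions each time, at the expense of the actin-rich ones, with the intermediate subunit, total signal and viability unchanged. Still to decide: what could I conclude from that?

Suppose I go on to the knockdown and the lectin doesn't move. What would have misled me? The likeliest step is equating the inhibitor with rhomboid. At 100 μM, dichloroisocoumarin can acylate other serine proteases and esterases, and neither DMSO nor a viability count would reveal that. One affected enzyme involved in lipid turnover or actin attachment could be enough, so I can't dismiss it. Still, the compound does inhibit rhomboids, and the heavy subunit is a plausible transmembrane substrate. The uncertainty limits attribution, but resolving it is exactly what the knockdown is for.

Could the shift instead come from general membrane damage or a displaced gradient? Moving 30 percentage points in every culture would need a substantial disturbance, which should also affect the GPI-anchored intermediate subunit or recovery. Both are unchanged, and the raft gain matches the loss from actin-rich fractions, so I think that is unlikely. The heavy and light subunits are disulfide-linked, so their moving together makes sense, although it counts as one observation.

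I could conclude that the inhibitor reproducibly shifts the heavy–light dimer from actin-rich to buoyant, detergent-resistant membranes, raising its share there about 2.5-fold. That is consistent with rhomboid influencing lectin localisation, without showing that rhomboid is the target or that cleavage is involved. For a first pass it is enough, and I would proceed with EhROM1 knockdown. The same shift in untreated knockdown cells, with little further response to inhibitor, would support the rhomboid explanation.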